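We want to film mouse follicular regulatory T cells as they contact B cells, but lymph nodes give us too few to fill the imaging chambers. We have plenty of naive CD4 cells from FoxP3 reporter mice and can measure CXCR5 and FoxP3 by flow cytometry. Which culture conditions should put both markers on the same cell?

Start from what controls each marker. TGF-β present at activation induces both. Extra IL-2 suppresses CXCR5, while neutralising IL-2 weakens FoxP3, so the cells' own supply is the level to keep. IL-6 plus IL-21 erodes culture-induced FoxP3, although Tregs isolated from immunised mice tolerate it. A separate CXCR5-driving step is therefore unnecessary and costly.

It follows that one culture suffices. Seed on anti-CD3/CD28 with only TGF-β (initially 5 ng/mL), anti-IFN-γ and anti-IL-4 (10 µg/mL each). Expect roughly 40% or more double-positives after 3.5 days. That estimate rests on one laboratory, so check by intracellular staining.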